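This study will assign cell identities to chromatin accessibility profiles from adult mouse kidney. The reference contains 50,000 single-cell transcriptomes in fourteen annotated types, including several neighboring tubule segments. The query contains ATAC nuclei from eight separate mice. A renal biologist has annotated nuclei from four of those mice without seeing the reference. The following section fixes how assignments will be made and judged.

Primary analysis. GLUE will embed gene and peak counts using prior peak–gene relationships and no cell-type information. A nearest-neighbor classifier (k = 30), fitted afterward to reference cells, will label the query.

Rationale. Adding an RNA classification loss might seem a good way to resolve adjacent segments. Such losses usually leave transfer no better, and for GLUE they tend to reduce accuracy even among shared types. Separation of RNA clusters will therefore play no part in model selection.

Secondary analysis. Because the effect varies by method and tissue, we will also minimize original loss + λ × RNA cross-entropy for λ = 0, 0.01, 0.1 and 1. All settings will share five seeds and the primary classifier. The endpoint is balanced accuracy, defined as mean recall across shared types in the expert-annotated ATAC nuclei. Two annotated mice will determine λ, and two will be reserved for evaluation.

Decision rule. We predict that λ = 0 will perform best. A supervised model will replace it only if its advantage in the reserved mice exceeds variation across seeds.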